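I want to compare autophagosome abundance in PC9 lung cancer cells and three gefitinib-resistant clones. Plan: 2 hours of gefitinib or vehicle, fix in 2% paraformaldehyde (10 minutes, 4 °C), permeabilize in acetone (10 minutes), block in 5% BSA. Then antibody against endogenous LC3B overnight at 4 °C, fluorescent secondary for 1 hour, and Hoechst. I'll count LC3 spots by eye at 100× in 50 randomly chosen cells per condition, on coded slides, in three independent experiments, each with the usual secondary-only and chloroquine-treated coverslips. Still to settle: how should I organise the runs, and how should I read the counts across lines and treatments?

LC3 spot counting was established largely in flat, adherent cultured cells. It relies on membrane-bound LC3 surviving processing and on vesicles being far enough apart to resolve. PC9 cells are broadly suitable, although some are rounded, and resistant clones can be larger or flatter. A single focal plane could therefore sample different fractions of each line. Focusing through the whole cell and recording its size deals with this.

The spots could also be aggregates or staining artefacts. To change the comparison, these would need to form a substantial share of the count and differ between conditions. That is unlikely here, since LC3 aggregation is chiefly a problem of overexpression, and aldehyde fixation followed by acetone is a reasonable preparation for the endogenous protein. Clean secondary-only coverslips and a clear rise with chloroquine would support reading the spots as autophagic vesicles.

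The real limit is that vesicles accumulate through either faster formation or slower clearance. This leaves the abundance comparison intact, but a claim about flux would require vehicle and gefitinib, each with and without chloroquine, in every line.

The plan can proceed as written. Each run should contain all four lines with both treatments and their controls, at similar density and with the same interval since feeding. Any maintenance gefitinib should be withdrawn for a consistent period beforehand, and all coverslips stained together and scored by one spot criterion. The mean spots per cell gives one value per condition per run, to be analysed by line and treatment with run as a block. Vehicle counts compare basal abundance, gefitinib minus vehicle gives each line's response, and the line-by-treatment interaction tests whether the clones respond differently from PC9. Higher counts mean more autophagic vesicles per cell, and agreement across all three clones supports an association with resistance.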